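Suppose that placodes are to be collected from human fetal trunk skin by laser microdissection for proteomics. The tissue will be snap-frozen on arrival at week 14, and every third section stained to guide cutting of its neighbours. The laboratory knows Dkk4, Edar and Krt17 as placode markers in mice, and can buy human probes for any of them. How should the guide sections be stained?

All three candidates owe their reputation to a different species. Shared anatomy and shared signalling do not guarantee that each gene is used in the same way, so borrowed markers must be judged individually. One that does not carry over makes a structure seem absent when it is there.

In this case, a poor guide stain would lead the operator to discard scarce sections full of placodes. Which candidates fail cannot be deduced and has to be known. KRT17 is not enriched in human placodes. DKK4, despite its strength in mice, is essentially undetectable in sections of uncultured human fetal skin, even when whole-skin RT-PCR gives a band. Other WNT targets are expressed there, and the exception is unexplained.

The guide sections should therefore be stained for EDAR, with SHH or FGF20 as confirmation. Their signal both locates the placodes and shows that RNA has survived. If DKK4 is included for comparison, a blank should be expected and a positive control prepared before all the skin is frozen. Culture fresh pieces on filters at 37°C for about 20 hours in DMEM with 5% fetal bovine serum, adding either vehicle or 250 ng/mL WNT3A plus 500 ng/mL RSPO2. A clear rise above the weak vehicle signal validates the probe. Cut wherever the guides show EDAR-positive placodes, whether or not DKK4 appears.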